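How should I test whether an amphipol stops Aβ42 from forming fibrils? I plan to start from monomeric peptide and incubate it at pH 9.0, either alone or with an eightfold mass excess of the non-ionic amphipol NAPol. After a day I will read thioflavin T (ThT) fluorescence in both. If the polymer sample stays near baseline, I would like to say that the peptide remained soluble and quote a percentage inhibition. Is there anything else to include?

Best answer: Include electron microscopy. This mixture gives only a slight ThT rise while containing plenty of visible fibrils, so the reading you hope for would not show that the peptide stayed soluble.

1. Incubate both samples until the polymer-free control forms fibrils. For 150 μM peptide at pH 9.0 and 37°C, allow 24 hours.
2. Dilute each to 15 μM and adsorb 5 μL for one minute on a glow-discharged carbon grid.
3. Stain for one minute with 0.75% uranyl formate.
4. Compare several fields from each sample, looking for fibrils. Small spheres do not prove that you have oligomers, since empty NAPol particles are about the same size.

That is the essential check. If fibrils are there, you cannot call the sample fibril-free, however dim it is.

Your percentage needs more work. The polymer might coat fibrils and keep the dye off, although that idea is untested. It might also really lower fibril mass, because a minority of the peptide can be enough to crowd a grid.

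Pelleting is the first thing I would try, though it has not been validated for this mixture. Start by confirming that, with NAPol present, preformed fibrils pellet and fresh monomer does not. Once your control plateaus, read ThT in both samples against matched blanks. Centrifuge them, measure total and supernatant peptide by HPLC, and subtract to get the pelleted amount.

If the polymer lowers fluorescence clearly more than it lowers pelleted peptide, quantify without dye. If both fall in proportion, report reduced aggregation. If neither falls, carry on with ThT. This comparison tells you whether the dye under-reports aggregation, but not why.

Book the microscope for the 24-hour samples, and leave the percentage out until you have a dye-free measurement.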